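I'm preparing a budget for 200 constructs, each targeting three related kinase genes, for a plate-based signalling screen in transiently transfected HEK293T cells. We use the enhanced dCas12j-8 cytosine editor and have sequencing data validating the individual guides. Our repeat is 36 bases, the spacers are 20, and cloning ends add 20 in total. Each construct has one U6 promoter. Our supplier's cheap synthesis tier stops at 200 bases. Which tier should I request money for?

A quick estimate would put you in the expensive tier by adding about 140 bases of tRNAs to compensate for the dead RuvC site. Cas12j needs that site for processing in vitro, yet your editor can work from unaided repeat-spacer arrays in HEK293T cells, even without a terminal ribozyme. Budget for the cheap tier: 3 × (36 + 20) + 7 + 20 = 195 bases. Few spacer sets have been tested, so before ordering everything, pilot several against mixed single-guide plasmids at matched editor and total guide DNA. Pay for extra elements only where arrays underperform.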